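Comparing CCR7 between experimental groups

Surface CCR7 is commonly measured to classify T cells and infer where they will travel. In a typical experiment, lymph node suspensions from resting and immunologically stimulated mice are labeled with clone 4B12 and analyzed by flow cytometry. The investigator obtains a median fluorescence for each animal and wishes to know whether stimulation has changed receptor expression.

The fluorescence arises only from receptors that antibody can bind. Cells emerge from tissue carrying chemokine, and bound CCL19 in particular interferes with 4B12. Direct staining can therefore understate surface CCR7 in whichever group encountered more ligand.

To distinguish occupancy from loss, prepare two cold aliquots per animal in both groups. Expose one briefly to ice-cold 0.2 M acetic acid with 0.5 M NaCl, and mock-wash its partner. Neutralize without delay, wash twice and label identically, with viability and fluorescence-minus-one controls. For matched subsets, report both background-subtracted medians, S, and the approximate masked fraction, 1 − S(mock)/S(acid).

Masking is likely when the dim group recovers to the level of washed controls. Declining control signal suggests acid injury. Residual differences may reflect internalization or reduced synthesis, which stripping cannot resolve.

The approach rests on limited, conflicting evidence and requires local validation. Using cells loaded with CCL19 on ice, test roughly 15–60 seconds and select the minimum that restores staining. Viability, lineage markers and the signal of unloaded cells must be preserved.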